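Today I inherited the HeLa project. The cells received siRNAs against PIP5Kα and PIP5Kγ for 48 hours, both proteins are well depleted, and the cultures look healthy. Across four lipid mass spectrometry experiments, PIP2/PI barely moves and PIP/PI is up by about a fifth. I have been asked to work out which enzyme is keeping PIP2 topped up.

Both readouts share PI as their denominator, and this double knockdown can lower PI without killing cells. If PI and PIP2 each fell by a sixth while PIP stayed level, I would see exactly this pattern. Nobody knows how widely that PI decrease occurs, so I need to look before hunting for an enzyme.

I will reopen the peak tables, divide PI only by its internal standard, and compare equally seeded wells within each experiment, allowing for cell number. Unless the confidence interval rules out a meaningful fall, I cannot claim from these ratios that PIP2 is maintained.

Recalculating against standards and protein may not rescue us. Replicates per group for 80% power come to about 16 × (CV/d)². With a control coefficient of variation of 0.2 and a fractional loss of 0.2, that means sixteen, and I have four.

In that event I will record the PIP2 change as undetermined and titrate a pan-PIP5K inhibitor for half an hour, measuring PI again and confirming with a second compound. The search for compensation can wait.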